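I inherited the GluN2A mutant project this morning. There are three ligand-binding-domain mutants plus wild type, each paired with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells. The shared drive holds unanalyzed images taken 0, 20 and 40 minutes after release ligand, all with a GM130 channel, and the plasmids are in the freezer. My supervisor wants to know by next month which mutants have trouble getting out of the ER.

Ordinarily I'd plot Golgi overlap, but that needs cargo to linger there. GluN1/GluN3A does, whereas GluN1/GluN2A can surface without any visible pileup, leaving normal and stuck receptors indistinguishable.

So I need fresh coverslips, with and without 60 minutes of ligand, stained unpermeabilized for mNeonGreen. My number will be background-corrected surface label over native fluorescence per cell, scaled to released wild type.

Other groups' results are mixed, so I'll check wild type both ways. If it surfaces while its overlap stays level, I'll judge the mutants by surface delivery.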